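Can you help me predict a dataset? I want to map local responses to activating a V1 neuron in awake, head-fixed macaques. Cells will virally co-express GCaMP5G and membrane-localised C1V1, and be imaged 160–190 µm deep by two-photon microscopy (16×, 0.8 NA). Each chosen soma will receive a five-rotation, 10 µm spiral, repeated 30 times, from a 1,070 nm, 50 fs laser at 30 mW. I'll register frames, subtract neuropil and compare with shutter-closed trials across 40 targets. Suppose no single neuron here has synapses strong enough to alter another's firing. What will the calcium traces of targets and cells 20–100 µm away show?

C1V1 is excited well at 1,070 nm, and a 10 µm spiral sweeps enough somatic membrane to make a well-expressing neuron fire. At 30 mW with 50 fs pulses and this shallow depth, repeated spirals should produce enough spikes for GCaMP5G to detect. Since you assume that one cell cannot drive another synaptically, neighbours would have to be excited by the light itself.

Could that happen 20–100 µm away? Two-photon excitation depends on intensity squared, so scattered light is far too dilute to matter. At 0.8 NA, the focus is roughly a micrometre wide and several micrometres deep, and the spiral's edge remains about 15 µm from the centre of even the closest of these cells. Your opsin is not restricted to somata, so passing dendrites and axons will be illuminated. However, a short stretch of thin process holds much less membrane than a soma, and its current should usually stay below spike threshold, producing essentially no somatic calcium signal. An occasional close neighbour with a thick dendrite crossing the spiral may fire, but that should not change the overall map.

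Expect most targets to show clear, stimulus-locked calcium rises that decay over roughly a second after stimulation ends, with amplitudes varying with expression. Nearly all cells 20–100 µm away should show only their ongoing activity, with averaged, neuropil-corrected traces resembling shutter-closed trials. The map will be a sharp peak at the target with an essentially flat surround.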